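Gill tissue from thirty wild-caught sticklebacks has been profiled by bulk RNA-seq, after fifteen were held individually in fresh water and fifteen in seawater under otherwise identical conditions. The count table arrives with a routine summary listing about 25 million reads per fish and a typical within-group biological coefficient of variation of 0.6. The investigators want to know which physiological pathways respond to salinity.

A rushed label-permuting GSEA would report false pathways if replicates were nearly identical, because abundant genes would dominate the scores. To see when, add counting noise to biological variation: σ² = μ + αμ². Then σ/μ = √(1/μ + α), so at a fixed fold change, (μ1 − μ2)/(σ1 + σ2) grows with count until μ well exceeds 1/α.

Here α = 0.6² = 0.36, making 1/α about three reads. Scores plateau almost immediately and stay under 1/√α ≈ 1.7. Abundance confers no real advantage, so run ordinary GSEA, permuting the salinity labels.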